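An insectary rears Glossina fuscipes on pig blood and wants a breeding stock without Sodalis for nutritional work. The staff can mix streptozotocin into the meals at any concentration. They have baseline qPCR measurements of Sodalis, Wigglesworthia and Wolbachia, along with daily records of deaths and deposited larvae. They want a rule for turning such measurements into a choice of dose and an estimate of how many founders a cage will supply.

A female produces at most one larva per cycle, so expected founders equal N × Σ(s × f × e × c), summed over cycles. Here N counts starting females, s is their surviving fraction, f is larvae per survivor, e is the fraction emerging, and c is the fraction cleared.

Choosing by symbiont assays alone assumes that normal Wigglesworthia guarantees normal f. Yet in G. morsitans morsitans, 2.5–20 µg/ml atrophies ovaries without lowering Wigglesworthia. Every term after the first becomes zero, capping founders at N. Continuous 0.5 µg/ml preserves the later terms while still clearing offspring.

Those figures come from one colony on horse blood, so pilot closely around 0.5 µg/ml. Dose every meal from emergence, roughly every 48 hours, and mate at three to four days. Measure f against untreated controls for at least two cycles. Retain every cohort, estimate c by offspring qPCR and microaerophilic culture, and check the other symbionts per host genome.

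Choose the lowest dose that clears offspring and sustains f, then solve for N. Intercross cleared offspring without drug, confirm their progeny are clear, and retest fortnightly.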